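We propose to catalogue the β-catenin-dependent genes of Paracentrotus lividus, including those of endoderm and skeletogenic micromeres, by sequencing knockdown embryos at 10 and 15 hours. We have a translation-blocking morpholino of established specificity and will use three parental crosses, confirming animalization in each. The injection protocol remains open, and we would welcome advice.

Off-target effects would be most reviewers' objection, but your specificity is already established. My concern is that the catalogue treats an unchanged output as independence, although the reagent spares existing protein. Where a little activity gives a full response, essential inputs look optional. A weakened bacterium can likewise kill insects as reliably as its parent, probably because it still overwhelms their defences.

Here the residual activity would come from the burst of translation at fertilization. Injecting zygotes would probably leave the skeletogenic programme out of your catalogue.

In this species, about 20 minutes of translation brings alx1, tbr and sm50 to roughly control qPCR levels, although all depend on β-catenin. Such embryos still become animalized, so your quality check would pass them. Please specify injection into unfertilized eggs, and confirm loss of alx1 and tbr by qPCR against uninjected siblings before preparing libraries.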